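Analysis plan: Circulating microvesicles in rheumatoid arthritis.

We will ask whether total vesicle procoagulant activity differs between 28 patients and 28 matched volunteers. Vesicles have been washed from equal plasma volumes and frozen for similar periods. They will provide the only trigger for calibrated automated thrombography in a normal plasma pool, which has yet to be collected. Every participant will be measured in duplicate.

**Assay conditions.** We will block the pool's tissue factor pathway inhibitor (TFPI) with inhibitory antibodies for 15 minutes at 37°C, titrating from 100 µg/mL. Corn trypsin inhibitor and phospholipid will be omitted because they obscure vesicle activity. Omission alone would leave many volunteers with noisy, unfinished curves, inflated peaks and no endogenous thrombin potential (ETP). Excluding those people would bias the control group upward.

The pool will be drawn into low-contact-activation Sarstedt Monovette citrate tubes to limit spontaneous thrombin generation, then spun twice. Wells will hold 70 µL treated plasma, 10 µL vesicles and 20 µL albumin-containing buffer before calcium and substrate are added. Calibrators will share the treated plasma.

**Acceptance.** Evidence for these conditions is limited, particularly for tube choice. Before running participants, we will require flat treated blanks over 90 minutes and finished healthy-donor curves.

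**Comparison.** Mean duplicate peak will be compared within matched pairs by signed-rank test, with lag time and ETP secondary. Results will describe isolated vesicles under TFPI blockade and will not predict individual thrombosis.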